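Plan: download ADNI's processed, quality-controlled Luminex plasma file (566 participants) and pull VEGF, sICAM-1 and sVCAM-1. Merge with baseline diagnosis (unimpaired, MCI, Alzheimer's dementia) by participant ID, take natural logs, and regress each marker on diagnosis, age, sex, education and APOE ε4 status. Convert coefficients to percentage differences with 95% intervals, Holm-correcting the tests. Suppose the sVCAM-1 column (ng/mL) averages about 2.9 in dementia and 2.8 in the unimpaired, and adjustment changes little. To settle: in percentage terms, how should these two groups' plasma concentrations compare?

An sVCAM-1 value of 2.8 or 2.9 ng/mL is far too low for plasma, where concentrations are normally several hundred ng/mL. These numbers do fit base-10 logarithms: 10^2.8 is about 630 and 10^2.9 about 790. Many analytes in ADNI's quality-controlled file were log-transformed during processing, so this column is almost certainly already logged, despite its unit label. The accompanying documentation or a comparison with the raw file will confirm it.

This changes the answer substantially. Taking natural logs again would give a coefficient of ln(2.9/2.8), or about 0.035, which would be reported as a 3.6% increase. That is the percentage difference between two logarithms, and it understates the concentration difference roughly sevenfold. Neither covariate adjustment nor Holm correction would repair it.

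The fix is to regress the supplied sVCAM-1 values directly and convert the diagnosis coefficient b, and each confidence limit, using 100 × (10^b − 1). The transformation status of VEGF and sICAM-1 needs checking separately, since it was decided analyte by analyte.

A difference of 0.1 on this scale is a ratio of about 1.26, so the geometric mean sVCAM-1 concentration is roughly 26% higher in dementia than in unimpaired participants. Rounding the means to one decimal place makes that estimate coarse, so the reported percentage should come from the unrounded coefficient.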